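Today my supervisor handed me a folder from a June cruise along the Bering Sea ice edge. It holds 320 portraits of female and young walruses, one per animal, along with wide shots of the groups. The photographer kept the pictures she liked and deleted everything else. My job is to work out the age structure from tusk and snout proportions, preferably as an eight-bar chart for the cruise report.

What I lack is neighboring frames. Without them, I can hardly tell whether a tusk points slightly toward the lens, and any such tilt shortens it by a cosine factor. Attractive portraits can therefore still give ages that are too low. With video I would hunt for each animal's most perpendicular view.

As it stands, something like one fine assignment in three might change with another good view, whereas broad assignments should mostly hold. That expectation is too shaky to correct the counts with.

I will lead with 0–2, 3–5 and 6+ years. The two older groups start at 0.27 and 0.65 for tusk length over snout width in frontal views, or 0.36 and 1.05 over snout depth in profiles. Body size will identify calves and yearlings, and the wide shots will help me include unmeasurable animals.

My caption must say that ages probably skew young and that some apparent 3–5-year-olds are likely adults. For the next cruise I will request bursts, so I can compare first and best frames myself.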